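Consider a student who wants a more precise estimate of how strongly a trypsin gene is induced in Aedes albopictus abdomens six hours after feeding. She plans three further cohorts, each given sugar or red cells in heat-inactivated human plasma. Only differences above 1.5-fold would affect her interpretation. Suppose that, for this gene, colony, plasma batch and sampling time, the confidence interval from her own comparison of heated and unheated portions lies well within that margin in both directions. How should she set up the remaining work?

Most people would simply feed the heated meal, keep a sugar control and compare the two. Here that is the right design.

It goes wrong when a heated meal is allowed to stand for blood without a check. In Aedes albopictus at six hours, heating human plasma changes the expression of hundreds of host genes and removes the rise in Wolbachia transcripts. A real response to blood can thus be missed, and a matched unheated meal is normally needed before a general claim is made.

This student already has that comparison. It covers her gene, colony, plasma and sampling time, and its confidence interval excludes any difference she would care about. That is stronger evidence than a nonsignificant test, whose interval might still allow a large effect. Another unheated group would spend mosquitoes on a question she has answered.

She proceeds as follows.

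1. She heats plasma from the same batch at 56°C for 30 minutes and mixes it with washed red cells in the same proportions as before.
2. She divides each cohort between this meal and sugar, retaining engorged females from the meal group.
3. At six hours, she collects about four pools of five abdomens per diet.
4. She extracts RNA and runs RT-qPCR for the trypsin gene and her validated host reference.
5. She calculates ΔCt for each pool as target Ct minus reference Ct, then estimates ΔΔCt as the fed mean minus the sugar mean, with cohort as a blocking factor.
6. Provided both assays amplify with close to full efficiency, she converts the estimate and its confidence limits to fold changes using 2^(−ΔΔCt).

Her check applies to this gene under these conditions, which is all the new work involves. She runs the three cohorts with two diets and reports the result as induction six hours after a meal of red cells in heat-inactivated human plasma.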